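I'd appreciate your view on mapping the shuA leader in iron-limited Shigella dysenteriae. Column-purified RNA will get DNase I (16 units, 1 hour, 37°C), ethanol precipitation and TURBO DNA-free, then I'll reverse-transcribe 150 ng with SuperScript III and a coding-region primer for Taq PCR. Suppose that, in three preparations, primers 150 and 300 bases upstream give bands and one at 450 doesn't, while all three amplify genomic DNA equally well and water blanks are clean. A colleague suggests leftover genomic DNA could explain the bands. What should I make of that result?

The bands are good evidence of RNA, and they indicate that the shuA transcript extends at least 300 bases upstream, with its 5′ end most likely between the 300 and 450 primer sites.

Your colleague's explanation predicts a band that you don't see. Genomic DNA contains all three primer sites, and your control shows that the 450 reaction amplifies it as well as the others do. If enough had survived to give the 150 and 300 bands, it should have given the 450 band too. Residual DNA would have to be fragmented so as to support one product reliably while never supporting another only 150 bases longer, in three separate preparations. That is a poor explanation, especially after two DNase treatments. The clean water blanks also argue against contaminated reagents.

A no-reverse-transcriptase lane is customary for publication, but the 450 reaction already does much the same job here. Primer walking only brackets the end, so use 5′ RACE if you want the exact nucleotide.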